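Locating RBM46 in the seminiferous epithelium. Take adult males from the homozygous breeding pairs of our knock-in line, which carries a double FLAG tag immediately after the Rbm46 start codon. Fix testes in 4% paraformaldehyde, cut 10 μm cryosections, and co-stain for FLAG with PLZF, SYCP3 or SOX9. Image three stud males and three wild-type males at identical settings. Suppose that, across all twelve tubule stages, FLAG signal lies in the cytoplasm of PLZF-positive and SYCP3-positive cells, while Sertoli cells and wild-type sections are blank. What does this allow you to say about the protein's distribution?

The main question is whether tagged RBM46 represents the native protein, since an N-terminal tag could disturb folding or targeting. However, RBM46 is required for spermatogenesis, and these males are breeding homozygotes with no untagged copy to compensate. A tag that seriously disabled or misplaced the protein should have compromised their fertility. A subtle change remains possible, but is unlikely to alter a broad assignment of cell type and compartment. Expression from the endogenous locus also makes an overexpression artefact unlikely.

Nonspecific antibody binding or testicular autofluorescence could mimic cytoplasmic staining, but either would also appear in wild-type sections imaged identically. Those sections are blank, which also argues against bleed-through from the marker channels.

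The result therefore supports RBM46 being a predominantly cytoplasmic germ-cell protein in the adult seminiferous epithelium, present in PLZF-positive undifferentiated spermatogonia and SYCP3-positive spermatocytes throughout the cycle, and undetectable in Sertoli cells. This fits a post-transcriptional role before and during meiosis. It does not exclude a small nuclear pool, and differentiating spermatogonia and spermatids would need to be scored separately before any claim is made about them.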